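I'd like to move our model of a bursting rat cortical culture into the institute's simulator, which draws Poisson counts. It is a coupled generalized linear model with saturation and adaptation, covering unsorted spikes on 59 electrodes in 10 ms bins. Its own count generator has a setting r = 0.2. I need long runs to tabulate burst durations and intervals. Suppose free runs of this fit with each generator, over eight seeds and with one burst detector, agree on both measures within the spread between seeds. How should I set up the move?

Load the fitted parameters unchanged and use the institute's Poisson sampler. The agreement you describe is the evidence this move needs.

A move like this can go wrong. Your generator is negative-binomial, with variance λ + λ²/r at mean count λ, whereas Poisson variance is just λ. The extra noise falls mostly inside bursts, and in saturating models of bursting cortical cultures it cuts them short by destabilizing the high-activity state. Removing it can leave you with frequent, prolonged bursts, which is why the default is to carry the original sampler and its r along with the fit.

The way to find out whether a particular model tolerates the swap is to run it freely under both samplers, over several seeds, with identical burst detection. That is exactly the comparison in your message. If durations and intervals differ by no more than they do between seeds, Poisson sampling is fine for those two statistics in this model.

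Proceed as follows.

1. Transfer the baselines, couplings and adaptation terms as they stand. Don't refit under Poisson, since that would replace the model you checked with a different one.
2. Keep the same saturating nonlinearity and 10 ms bins, because your comparison applies to that configuration.
3. In each bin, compute every electrode's mean count from the simulated history, draw a Poisson count, and feed it back.
4. Make your long runs over several seeds, and detect bursts with the settings used in the comparison.
5. Tabulate durations and intervals with their spread across seeds.
6. Record that the fit used negative-binomial counts with r = 0.2, that these runs used Poisson counts, and which two statistics you compared.

Your table asks for the very quantities that the comparison covers, so start the long runs in the institute's simulator.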